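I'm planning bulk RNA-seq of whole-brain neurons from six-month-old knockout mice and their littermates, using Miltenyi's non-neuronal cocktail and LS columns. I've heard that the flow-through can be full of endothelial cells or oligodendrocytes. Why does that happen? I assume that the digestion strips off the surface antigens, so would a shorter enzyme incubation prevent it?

Those cells can indeed remain, diluting neuronal reads and creating apparent genotype effects. Yet the same cocktail can also give 90% purity or more, and nobody has established why labs differ. Antigen loss is only a guess, so I wouldn't build the protocol around a shorter digestion.

Instead, process one six-month-old brain as intended, counting the recovered cells and measuring their RNA. Use RT-qPCR to compare input and flow-through, normalizing to Map2. You want large decreases in Cldn5 and Pecam1 for endothelium, Olig2 for oligodendrocytes, Kcnj8 for pericytes, and Aif1 and Gfap for other glia. If the RNA comes to less than roughly 100 ng, plan on a low-input method such as MACE-seq for both genotypes.

Let the markers decide the separation. Persistent oligodendrocytes call for anti-O4 MicroBeads before the cocktail, which reduces them without eliminating them. Persistent endothelium makes CD31 MicroBeads worth trying, though the size of the improvement is unknown, so judge Cldn5 and recovery with and without them. If all the markers drop sharply, go ahead with the cocktail alone.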